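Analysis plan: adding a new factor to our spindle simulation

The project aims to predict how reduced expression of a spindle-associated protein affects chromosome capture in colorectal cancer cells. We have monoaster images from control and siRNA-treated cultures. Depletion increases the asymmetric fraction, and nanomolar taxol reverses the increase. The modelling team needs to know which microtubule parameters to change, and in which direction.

Raising the simulated growth rate on these images alone could reverse the protein's role and carry that error into every capture prediction. Loss of an assembly promoter can also cause asymmetry that taxol corrects. We will therefore set parameters only after these measurements:

1. We will chill cultures on ice for an hour, rewarm them, and compare prometaphase spindle volumes over time, including time zero to reveal remnants. Delayed recovery after depletion will suggest support for assembly.
2. We will test purified protein by turbidity at 340 nm, with tubulin below and above its assembly threshold, and verify filaments by microscopy.
3. We will assemble 12 µM tubulin for an hour without taxol, with 0–5 µM protein, chill for 30 minutes, and spin cold. Pellet/(pellet + supernatant) will measure stabilisation.
4. We will take plus-end speeds solely from mitotic EB3 tracks, since bulk readouts mix nucleation, elongation and stability.

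If cellular and biochemical findings conflict, we will simulate both roles. Support for this precaution is limited and inconsistent across laboratories, so step 4 also checks the conventional reading in our line.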